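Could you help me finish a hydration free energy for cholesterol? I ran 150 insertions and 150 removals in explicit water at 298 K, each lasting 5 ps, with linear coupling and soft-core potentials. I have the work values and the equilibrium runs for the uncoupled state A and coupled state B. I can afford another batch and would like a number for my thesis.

A quick estimate from those work values could be biased, with a deceptively small error bar. Water remains inside such a large solute as it appears, then gets forced out late, so the important low-work insertions are rarely sampled.

Spend your next batch on enveloping distribution sampling, keeping your soft cores.

1. Extract the mean μ and standard deviation σ of ΔU = U_B − U_A from both equilibrium runs. Match the switches' energy definitions and make sure singular overlaps don't dominate.
2. Define a moving target, E = (1−λ)μ_A + λμ_B.
3. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10. The minus sign is essential, because it makes trapped water provoke earlier repulsion.
4. Advance λ uniformly in each direction under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], including E's change in the work.
5. Solve the Bennett acceptance ratio for A to B and add E(1).

Tune α by comparing (⟨W_forward⟩ + ⟨W_backward⟩)/2 with your first batch. If forward and negated backward works scarcely overlap, move to 10 ps or longer.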